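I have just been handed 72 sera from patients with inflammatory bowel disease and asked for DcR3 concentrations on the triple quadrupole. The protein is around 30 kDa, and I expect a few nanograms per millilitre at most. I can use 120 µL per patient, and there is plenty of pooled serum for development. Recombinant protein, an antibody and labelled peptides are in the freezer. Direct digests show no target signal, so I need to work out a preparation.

An LC-MS signal from serum comes from peptides competing for column capacity and charge, and nearly all of mine come from abundant proteins. Acetonitrile can precipitate those while leaving a small target dissolved.

My instinct is to use buffered urea and stop at 50%, but that fails on both diluent and percentage. The bulk proteins precipitate across about 50–60%, so I would be stopping too soon. Worse, added salt brings small proteins down earlier, closing the gap I need. That rules out PBS and phosphate, and I will distrust ammonium bicarbonate although its effect is unverified. Urea might keep albumin dissolved, and the acetonitrile already does some denaturing. I will use plain water.

For each sample, I will mix 120 µL of serum with 120 µL of water. The acetonitrile needed is the aqueous volume times f/(1 − f), so 60% takes 360 µL. After mixing, I will bath-sonicate for 10 minutes at 20 °C, spin for 10 minutes at 12,000 × g, and vacuum-dry the supernatant. I should plan the digest for roughly 50 µg of protein. I see no reason to expect better depletion at 80%.

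The pool comes first, because DcR3 is near the size limit and the evidence on salt is thin. I will cover 45–70% in five-point increments at my actual dilution, staining for albumin and blotting for DcR3 in every pellet and supernatant. A clean gel alone would hide target loss. I want the lowest percentage that clears albumin and keeps DcR3. Failing that, I will add more water before reducing the percentage.

Next I will compare intact DcR3 spiked before and after precipitation, since labelled peptides added later cannot account for that loss. At these concentrations I may need size exclusion too. Measurements could vary by about a third, so I will check replicates and agreement with ELISA before reporting values.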